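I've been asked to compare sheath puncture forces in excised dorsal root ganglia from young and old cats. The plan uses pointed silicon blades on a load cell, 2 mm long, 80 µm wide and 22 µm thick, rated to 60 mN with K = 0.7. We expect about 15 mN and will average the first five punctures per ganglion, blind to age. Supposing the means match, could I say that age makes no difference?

My instrument's range depends on the specimen holding its tip, and the specimen is rounded and easily nudged. When a column's end isn't held, it collapses early. When that column is also a gauge, it silently loses the high readings.

These blades probably won't always stay where they land, and with a free tip their ceiling is only about 7 mN. Easy sites would yield punctures, while hard ones would more often bow the blade and never count towards my five. Both means would come out low, the tougher group's more so. A match could therefore hide a real effect of age.

So I can't rely on pinning, however sharp the point or comfortable the fourfold margin looks. I'll size for fixed-free, K = 2, which needs twice the minimum thickness: about 28 µm instead of 14 µm for 15 mN. I'll then redo that for the force a thicker blade needs at the toughest sites, and add a margin beyond it. Both age groups will get the same blade design, and I'll log every attempt on video. Any bowing without a sharp fall in force will mean stiffening the blade before I compare means.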